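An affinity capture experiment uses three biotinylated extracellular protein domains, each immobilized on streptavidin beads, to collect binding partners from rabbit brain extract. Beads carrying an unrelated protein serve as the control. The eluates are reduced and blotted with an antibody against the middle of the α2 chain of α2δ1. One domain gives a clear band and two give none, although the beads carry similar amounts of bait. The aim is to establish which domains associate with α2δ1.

Probe every eluate for both the α2 N terminus and δ1 before scoring any domain. The reason follows from how a band arises.

Tissue α2δ1 is a mixture of modified forms, and each bait may select its own share. Within the linear range, after background subtraction:

Signal = amount captured × average recognition of the captured forms.

An empty lane therefore means that either factor is near zero. The input cannot say which, because it may owe its signal to forms that this bait never bound.

A change that hides one epitope is unlikely to hide two distant ones as well. Hence, on replicate blots, call association when both added probes reproducibly exceed the control beads. Call it undetectable only when all three fail despite good bait loading.

For equal portions of one eluate, the amount cancels:

Internal signal ÷ N-terminal signal = relative recognition.

This ratio should be constant across baits if recognition is uniform. Test any variation by reloading to equal N-terminal signals. That check matters because evidence for such hidden pools is sparse, and glycosylation remains an unproven explanation.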